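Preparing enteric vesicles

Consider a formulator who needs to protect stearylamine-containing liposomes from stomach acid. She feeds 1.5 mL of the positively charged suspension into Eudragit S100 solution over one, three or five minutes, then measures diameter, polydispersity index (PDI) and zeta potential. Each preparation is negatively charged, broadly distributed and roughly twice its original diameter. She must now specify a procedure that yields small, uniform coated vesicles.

The most valuable step is to try delivering the whole suspension within a few seconds. During a long feed, the first vesicles become coated and negative while positive ones are still entering, and the two probably bind, even with polymer in excess. Three long feeds can therefore agree because they aggregate equally. Rapid delivery should let the vesicles reverse charge together and repel each other.

1. Record the diameter, PDI and zeta potential before coating.
2. Start with 5 mM lipid and an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. Always add the liposomes to the polymer, stirring at 1000 rpm on ice, and continue for 30 minutes.
3. Calculate delivery time as volume divided by rate. At 250 µL/s, 1.5 mL takes six seconds. Aim to keep this time short in larger batches, provided mixing keeps up.
4. Prepare replicates using a slow feed, about 250 µL/s and a single swift injection. Adopt the condition that reproducibly stays closest to the uncoated diameter and PDI. Rate can be called unimportant only when the fastest delivery also fails to help.
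5. If aggregates persist, increase the stirring speed, dilute the liposomes or raise their charge. Separately, vary the polymer concentration both downward and upward. Too little causes aggregation, whereas more can enlarge particles with some polymers.
6. Examine the chosen preparation by electron microscopy, because a low PDI can conceal clusters. Use zeta potential only to confirm adsorption, as it hardly responds to delivery rate.

Expect a successful coat to add some tens of nanometers with little broadening. The evidence on rate comes from one bench-scale formulation, however, and the mechanism is inferred. Neither the threshold nor the best rate is known, so the comparison in step 4 is needed for each new system.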